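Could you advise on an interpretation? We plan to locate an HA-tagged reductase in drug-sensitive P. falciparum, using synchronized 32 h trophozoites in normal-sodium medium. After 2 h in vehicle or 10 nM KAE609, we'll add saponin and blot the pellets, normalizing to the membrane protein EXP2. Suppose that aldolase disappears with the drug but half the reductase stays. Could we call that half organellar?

Unequal pellet recovery is the usual objection, but your EXP2 normalization covers it. I am more concerned that a treatment known to work for one protein is passing judgment on another. When targets need different strengths of input, a setting that suits the most responsive can make the others seem incapable of responding.

Immunologists meet this with an antibody that recognizes one receptor variant on donor killer cells. Engineered cells carrying that very variant can stain weakly and be misassigned, probably because they display less receptor.

Aldolase is your ready responder. If the reductase escapes less easily, cytosolic molecules will stay in the pellet, and you will overstate the organellar pool or invent one.

So you couldn't draw that conclusion. Even when aldolase leaves completely, another cytosolic enzyme can partly remain at 100 nM KAE609 and disappear at 1 µM, where mitochondrial and apicoplast signals persist. The reason is unknown, and the evidence covers only one enzyme. Keep your stage and medium, and confirm that your saponin lot releases aldolase only after drug treatment. If aldolase ever remains, check stage and saponin before adding more drug. Then treat matched aliquots with vehicle, 100 nM and 1 µM for 2 h. Base your conclusion on 1 µM, and if retention is still falling, look for a plateau before quoting a fraction.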